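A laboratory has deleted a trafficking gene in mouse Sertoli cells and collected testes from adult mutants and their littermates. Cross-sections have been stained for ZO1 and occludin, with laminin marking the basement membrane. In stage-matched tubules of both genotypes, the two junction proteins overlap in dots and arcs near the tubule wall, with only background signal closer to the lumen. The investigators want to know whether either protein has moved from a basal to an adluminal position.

The existing sections are the right preparation for this question. Sections mislead when they are used to judge whether the Sertoli junctional network is continuous. That network runs parallel to the tubule wall, so the blade cuts it edge-on, and connected and fragmented meshes can leave similar dots and arcs. Continuity has to be judged face-on, in confocal stacks of whole-mount tubules.

Here, however, the investigators are asking where the proteins lie between the basement membrane and the lumen. A cross-section displays that axis directly, so whole mounts are unnecessary.

Proceed in the usual way. Choose round tubule profiles, since oblique cuts distort distances, and image both genotypes with identical settings. Using laminin as the reference, compare the position of each protein across the height of the epithelium. Examine several stage-matched tubules per mouse, and treat the mouse as the unit of comparison.

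For the staining described, report that ZO1 and occludin remain near the basement membrane, with no detectable adluminal shift. That statement answers the question that was asked.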